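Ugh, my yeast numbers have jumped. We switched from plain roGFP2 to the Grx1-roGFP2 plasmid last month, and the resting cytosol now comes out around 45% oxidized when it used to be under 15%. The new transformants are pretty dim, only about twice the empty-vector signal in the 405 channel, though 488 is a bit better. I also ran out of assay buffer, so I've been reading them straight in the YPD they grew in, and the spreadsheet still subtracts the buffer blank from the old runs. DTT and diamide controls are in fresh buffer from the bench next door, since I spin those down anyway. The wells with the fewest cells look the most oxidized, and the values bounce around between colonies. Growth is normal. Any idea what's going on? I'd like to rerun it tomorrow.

It's almost certainly the YPD. It fluoresces strongly at 405 nm, and your buffer blank doesn't remove that, so samples look oxidized against your washed controls, especially in wells with few cells.

Tomorrow, wash everything twice and resuspend in the same buffer (100 mM MES/Tris, pH 6, works) at equal density, around OD600 3 to 5. Subtract matched empty-vector cells from each channel before taking ratios, including for the DTT and diamide controls. Read promptly, and include a dilution series, which should now give a constant ratio. A YPD-only well will confirm the culprit.

Grow tonight's cultures in selective synthetic medium, since plasmid loss in YPD could explain the dimness and colony variation. If they're still faint, screen for brighter transformants and run the old strain alongside. Even with clean blanks, the fusion may read somewhat more oxidized than plain roGFP2, because attaching Grx1 can lower the sensor's midpoint.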